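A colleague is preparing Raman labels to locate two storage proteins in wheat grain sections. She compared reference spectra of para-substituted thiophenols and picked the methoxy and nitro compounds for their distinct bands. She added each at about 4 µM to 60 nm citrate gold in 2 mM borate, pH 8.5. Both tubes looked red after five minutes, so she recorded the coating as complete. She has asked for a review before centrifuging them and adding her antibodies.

The nitro label is a sound choice, but I would remake the other with 4-cyanothiophenol. Distinct bands say nothing about whether a colloid will remain dispersed. Citrate gold depends on negative charge, some of which is lost as thiol replaces citrate. Electron-withdrawing substituents preserve it best, while donors can cause aggregation even when they are polar.

Selection should therefore begin with the highest Hammett σp values and only then turn to spectra. Methoxy, at −0.27, lies just beyond the approximate failure boundary of −0.2. Such a batch can look acceptable until centrifugation and then lose most of its absorbance. Cyano, at 0.66, is close to nitro at 0.78, and its 2225 cm⁻¹ band stands well clear of nitro's at 1336 cm⁻¹.

That boundary is only loosely established, so she should spin and resuspend her tags beside an uncoated control. Acceptable batches remain red, leave no black sediment and match the control near 539 nm. A normal particle size reading is insufficient, because settled aggregates escape measurement.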